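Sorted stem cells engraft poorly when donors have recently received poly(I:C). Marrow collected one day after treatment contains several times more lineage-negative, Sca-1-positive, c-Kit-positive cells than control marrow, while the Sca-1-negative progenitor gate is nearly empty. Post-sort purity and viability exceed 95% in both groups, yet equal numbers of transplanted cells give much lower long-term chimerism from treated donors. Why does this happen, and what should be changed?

Most likely, your gate is filling with progenitors. Poly(I:C) induces type I interferon, which upregulates Sca-1 on myeloid progenitors, explaining their empty gate. Equal cell numbers therefore contain fewer stem cells, and purity only confirms that they match the gate.

1. Sort lineage-negative, c-Kit-positive, CD150-positive, CD48-negative cells from both groups, ideally adding EPCR. Staining your current population for these markers will quickly reveal dilution.
2. If poly(I:C) is only inducing Mx1-Cre, wait about four weeks before harvesting.
3. If the acute response matters, competitively transplant 50 to 100 purified cells with 200,000 congenic marrow cells and read chimerism at 16 weeks. A remaining deficit suggests real impairment, since interferon also drives stem cells into cycle.

If markers remain unreliable, use limiting dilution transplants of whole marrow.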